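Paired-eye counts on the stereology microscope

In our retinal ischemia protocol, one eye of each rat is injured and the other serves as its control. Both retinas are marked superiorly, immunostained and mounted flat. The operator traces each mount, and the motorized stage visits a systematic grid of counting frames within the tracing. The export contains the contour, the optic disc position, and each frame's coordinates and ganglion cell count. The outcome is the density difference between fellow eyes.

Compare frames only from territory preserved in every retina. A systematic grid fairly samples what reached the slide, but dissection removes uneven amounts of the thinly populated periphery. A closely trimmed eye yields a higher mean count per frame and a lower estimated total. Pairing does not cancel this, because fellow eyes are dissected separately and the injured one may tear more.

1. Convert the contours to pixel masks at one scale, omitting relief cuts. Mirror left eyes so that nasal and temporal sides correspond.
2. Assign pixels and frames a distance from the disc and an angle from superior, because stage coordinates have no anatomical meaning.
3. Split each mask into fine rings, arrange each by angle, remove the cut gaps, and set it out as a centered row with its frames attached. This keeps the cuts from wasting overlap. Retain folds and holes as missing data, since they occupy real retinal positions.
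4. Overlay injured and control masks at the disc and keep the area they all share. This is the essential correction. Use the tissue masks, since individual frames will rarely coincide.
5. For each eye, sum the counts in frames within that area and divide by those frames' combined area. Subtract control from injured, so each rat supplies one independent value.
6. Calculate missing tissue as the area of the masks' union less each mount's area, and compare injured with control eyes. View the margins too, as a shrunken or smaller retina may be complete.
7. Tabulate all-frame and shared-area results side by side. There is no dependable typical size for the error, so this is your check on how much coverage mattered.
8. Interpolate density maps and subtract the control average from each to reveal recurring focal loss.

The result applies only to the shared area. Expect little change if all mounts are complete.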